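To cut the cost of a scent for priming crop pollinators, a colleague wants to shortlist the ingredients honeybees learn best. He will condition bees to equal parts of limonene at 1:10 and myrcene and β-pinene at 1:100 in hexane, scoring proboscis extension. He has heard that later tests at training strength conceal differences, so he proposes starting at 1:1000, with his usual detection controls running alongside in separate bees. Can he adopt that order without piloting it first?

Yes. These are the compounds, ratio and solvent for which 1:1000 works. Presented first at that dilution, limonene draws about as many responses as the blend, while the other two draw fewer. Its lead comes from its greater concentration during training. In subsequent tests at 1:100 and 1:10, all three match the blend, which would give him no basis for a shortlist. His controls already cover the risk of confusing detection with learning. He should skip the pilot, begin with every ingredient at 1:1000, and shortlist from that round.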